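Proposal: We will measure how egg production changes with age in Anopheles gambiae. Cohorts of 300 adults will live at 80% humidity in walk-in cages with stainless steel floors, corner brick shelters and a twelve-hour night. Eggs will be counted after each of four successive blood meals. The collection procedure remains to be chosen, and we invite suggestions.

Review: Any collector here will have to compete with a much larger reflective surface. When animals can confuse the surroundings with the sampling site, part of their output is never recorded. In darkness, these females often lay on metal floors, probably because they resemble water. You would underestimate production, and any change in dish-finding with age would pass for a change in fecundity.

Please specify a dim lamp directed at the dish for the whole night. Two to three days after each meal, place a 16 cm dish of wet sponge and filter paper beside the shelter before dusk. The method rests on experience in one facility and has no established brightness, so begin with the least that visibly marks the dish. Adjust it using floor egg counts, then hold it constant at all ages.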